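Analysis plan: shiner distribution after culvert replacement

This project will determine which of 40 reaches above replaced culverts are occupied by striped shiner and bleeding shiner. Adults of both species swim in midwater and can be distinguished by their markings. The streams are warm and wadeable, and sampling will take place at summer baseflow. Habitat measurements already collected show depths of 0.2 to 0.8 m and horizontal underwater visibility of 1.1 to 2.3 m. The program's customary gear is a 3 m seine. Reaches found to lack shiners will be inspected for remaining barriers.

Snorkeling will be the primary method, including in the haziest reaches. For chub, dace and bass, it often produces two to three times the detections of a small seine and can retain an advantage near 1 m visibility. Reduced clarity and faster current impair both methods, whereas increasing depth, up to about 0.4 m, improves only snorkeling. Relying on the customary net could therefore suggest barriers where shiners were simply missed.

1. We will measure horizontal visibility at every visit and snorkel whenever it exceeds 1 m. Capture methods will be used if visibility is below 1 m, the reach is too shallow, or identification requires specimens.

2. One or two observers, in lanes according to width, will move upstream through 150 m at about 2 m per minute in good daylight. They will cover all wadeable habitat, walking slowly and scanning the bed wherever a mask cannot be submerged.

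3. Each reach will receive at least two visits during the season, with clarity, depth, velocity and temperature recorded on each.

4. Because extending the advantage to these shiners is an extrapolation, a subset of reaches spanning the clarity range will also be seined. Snorkeling will come first, since hauling disturbs the habitat.

5. We will fit an occupancy model with the following terms for detection probability p:

logit(p) ~ species + method + clarity + depth + depth² + velocity + temperature + method × (species + clarity + depth + depth²)

6. For each species and method, we will calculate the chance of missing an occupied reach in k independent visits as (1 − p)^k, with uncertainty intervals. As an illustration, two visits miss 16% at p = 0.6 and about 56% at p = 0.25. Where a miss remains likely, we will add visits or another method before referring the reach for barrier inspection.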